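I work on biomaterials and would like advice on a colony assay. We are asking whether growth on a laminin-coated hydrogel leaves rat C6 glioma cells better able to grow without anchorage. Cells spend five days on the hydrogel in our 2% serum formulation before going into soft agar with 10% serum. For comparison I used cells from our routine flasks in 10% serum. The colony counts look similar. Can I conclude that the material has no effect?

You first need cells grown on plastic in 2% serum. Low serum before harvest can sharply reduce later colony formation, and full serum in the agar may not reverse it. Your hydrogel could be offsetting that loss, which the routine flasks would never reveal. Support for this effect is narrow, so compare the two precultures on plastic to see whether it applies to C6.

Ideally, seed plastic and hydrogel cultures together at both 2% and 10%. Keep the full-serum plastic arm, because it shows the line's normal ability. After five days, recover all groups by the same procedure into 10% serum, take three viable counts, and embed equal numbers in triplicate.

At two weeks, express colonies as a fraction of viable cells plated, and take hydrogel minus plastic at each serum level. An advantage only at 2% suggests that the material maintains or restores existing growth. An advantage at both supports a wider enhancement. If neither comparison shows a difference, you can report no detectable effect.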